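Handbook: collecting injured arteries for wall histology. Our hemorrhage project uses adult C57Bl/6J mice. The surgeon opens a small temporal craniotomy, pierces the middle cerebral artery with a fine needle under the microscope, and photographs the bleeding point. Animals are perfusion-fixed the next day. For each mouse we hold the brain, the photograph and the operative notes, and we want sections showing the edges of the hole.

Take a short segment centered on the photographed bleeding point. Wider collection matters when a filament is advanced unseen from the neck, because in this strain it usually appears to exit near the internal carotid's sharp bend just inside the skull. Here a needle made the hole under direct view, and nothing traveled through that bend.

1. Match the branching pattern on the brain to the photograph, because branches remain useful landmarks after fixation shrinks the tissue.
2. Leave adherent clot in place, since pulling it away can tear the edges you want to examine.
3. Cut a block containing the puncture, the underlying cortex and a margin of artery at each end. The cortex supports the delicate vessel during processing.
4. Mark the proximal end and embed for transverse sections, so that upstream and downstream remain distinguishable.
5. Collect serial sections, because a small hole can fall between widely spaced levels.
6. Confirm a breach with intact vessel on both sides, which shows that the block contains the whole injury.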